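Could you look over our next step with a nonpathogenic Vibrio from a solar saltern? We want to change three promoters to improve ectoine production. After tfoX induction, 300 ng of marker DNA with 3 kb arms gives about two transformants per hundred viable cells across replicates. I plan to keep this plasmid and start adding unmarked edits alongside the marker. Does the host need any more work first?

Keep your plasmid and start the co-transformation pilot. Adding the second competence regulator, QstR, is worth testing when tfoX induction yields only rare transformants, because the uptake genes may then be underexpressed. At two per hundred cells, your strain is already a strong transformer and stands to gain little. Mix the selected marker with an excess of one unmarked donor, select as usual, and genotype a few dozen colonies. Divide the number carrying the promoter edit by the number tested. Use that fraction to plan the three-edit build, since marker frequency alone cannot establish multiplex performance.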